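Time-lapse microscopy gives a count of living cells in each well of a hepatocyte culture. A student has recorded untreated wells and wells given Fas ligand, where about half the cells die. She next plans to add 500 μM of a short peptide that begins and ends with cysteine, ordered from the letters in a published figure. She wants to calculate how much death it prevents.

Assuming independent hazards, survival relative to untreated wells is S = T × R, where T is survival with peptide alone and R is survival of the challenge with peptide present. Reading S as rescue assumes T = 1.

Terminal chemistry can break that assumption. Acetylated, amidated peptide may protect, whereas free ends, the supplier's default, can make it toxic. Check the certificate against the published methods, expect low T if uncapped, and reorder capped. Because the toxicity is poorly quantified, measure T across 10–600 μM, then test rescue where T is roughly 0.9 or higher.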